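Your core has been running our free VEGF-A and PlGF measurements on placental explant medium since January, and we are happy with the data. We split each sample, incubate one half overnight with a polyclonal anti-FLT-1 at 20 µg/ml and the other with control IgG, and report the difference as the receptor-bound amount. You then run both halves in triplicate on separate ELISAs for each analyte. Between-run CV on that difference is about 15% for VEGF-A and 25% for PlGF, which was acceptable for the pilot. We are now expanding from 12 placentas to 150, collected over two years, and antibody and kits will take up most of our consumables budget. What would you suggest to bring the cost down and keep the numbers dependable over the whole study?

First confirm that your antibody releases both ligands. An anti-FLT-1 can free VEGF-A yet leave PlGF bound, so even a reproducible difference may underestimate the bound amount. Yours may be fine. To check, preload immobilized FLT-1 with each ligand separately, incubate overnight with antibody or control IgG, wash, and compare retained ligand. If release is poor, change antibody, measure complexes directly, or report "antibody-releasable" ligand.

Then cut costs:

1. Titrate anti-FLT-1 from 20 down to 1 µg/ml in your highest sFLT-1 samples. Use twice the lowest concentration giving maximal release of both ligands, in the smallest practical volume. A plateau doesn't prove complete release.
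2. Move to a duplex assay in duplicate, cutting 12 wells per sample to four. Compare about 20 pilot aliquots first, since kits differ in detecting receptor-bound ligand. If they disagree, keep the ELISAs, with triplicates for PlGF.
3. Reserve single antibody and kit lots. A recombinant blocker avoids polyclonal lot variation, provided it releases both ligands.
4. Store single-use aliquots at −80°C and run mixed-group batches, with paired halves on one plate.

Take high and low pools through every incubation to track drift, especially in the noisier PlGF difference.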